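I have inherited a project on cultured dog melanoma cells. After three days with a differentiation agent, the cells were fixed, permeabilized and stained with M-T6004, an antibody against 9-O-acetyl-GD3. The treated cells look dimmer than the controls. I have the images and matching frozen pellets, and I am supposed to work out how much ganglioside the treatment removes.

These fixed cells still contain their glycoproteins, and M-T6004 recognizes sugars. Like D1.1, it binds numerous proteins in pre-B lymphoblastic leukemia extracts, including sialylated nucleolin near 100 kDa and a band near 75 kDa. Dimming could therefore reflect changes in protein, lipid or both. I cannot assume dog melanoma shares those bands, so I will blot treated and control lysates with M-T6004, knowing that enough O-acetyl sialic acid can remain on proteins after transfer. Any figure for ganglioside loss must come from lipid extracts, which I will keep away from alkali and send for mass spectrometry.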